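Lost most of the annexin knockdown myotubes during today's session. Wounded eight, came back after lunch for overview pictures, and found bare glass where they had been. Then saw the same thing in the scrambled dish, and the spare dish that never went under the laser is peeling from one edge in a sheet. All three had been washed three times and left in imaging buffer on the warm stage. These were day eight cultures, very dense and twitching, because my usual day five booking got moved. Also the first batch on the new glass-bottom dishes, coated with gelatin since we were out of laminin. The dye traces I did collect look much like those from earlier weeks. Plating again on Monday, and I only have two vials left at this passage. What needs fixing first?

Fix attachment first, starting with the coating. The unwounded dish peeled too, so neither the laser nor the knockdown is the main cause. Gelatin on glass holds myotubes poorly, and a dense, twitching day eight sheet readily pulls itself off.

Borrow or buy laminin before Monday and coat at 10 to 20 µg/ml for two hours at 37°C, without letting it dry. Thin Matrigel is a good substitute. Return to day five, and if the booking moves, delay plating. Wash once or twice gently down the wall, and keep each dish in medium in the incubator until its turn, since hours in warm, evaporating buffer probably contributed. Take overview pictures straight after wounding.

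Thaw only one vial, and freeze some back if you can. Include a couple of the old dishes, if any remain, with identical coating. If only the new ones peel, switch back or try poly-D-lysine under the laminin.

Today's traces may be usable where the cells stayed attached throughout recording, but flag the different age and coating, and don't count the losses as a knockdown phenotype.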